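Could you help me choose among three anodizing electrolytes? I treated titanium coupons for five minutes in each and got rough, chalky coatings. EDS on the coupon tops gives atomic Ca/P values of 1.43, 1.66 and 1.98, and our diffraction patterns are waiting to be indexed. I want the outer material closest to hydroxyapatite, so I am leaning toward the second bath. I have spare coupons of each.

Keep all three candidates until you have measured polished cross-sections. Rough coatings can read up to about 0.5 higher from above, by differing amounts, so your third bath could win.

Collect at least three EDS line scans across each coating at 12 kV. Within the outermost 2 µm, excluding resin, voids and the titania-rich inner layer, divide mean calcium atomic percent by mean phosphorus atomic percent. Rank the bath averages by closeness to 1.67. Evidence for this approach is limited, so confirm that the winner's diffraction pattern shows hydroxyapatite.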